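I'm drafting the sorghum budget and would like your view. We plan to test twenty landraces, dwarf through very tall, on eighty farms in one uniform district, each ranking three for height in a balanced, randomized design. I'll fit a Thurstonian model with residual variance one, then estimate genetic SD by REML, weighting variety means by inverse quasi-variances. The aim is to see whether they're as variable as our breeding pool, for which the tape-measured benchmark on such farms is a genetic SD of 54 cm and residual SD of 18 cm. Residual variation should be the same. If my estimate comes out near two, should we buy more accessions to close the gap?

With residual variance fixed at one, the benchmark becomes 54 divided by 18, or three. An estimate of two would suggest 36 cm, apparently a real shortfall. The uniform district and matching residual variation make that conversion reasonable, but would this procedure return three if three were true?

Rankings reveal distances only through how often the order gets reversed. That works well for noisy traits, where varieties often swap places. With dwarf through very tall sorghum, most trios will be ranked the same way on any farm. Each landrace appears only twelve times, and I would expect roughly one pair in ten to be reversed at an SD of three, against one in seven at two. The order will be well determined, but the spread only weakly.

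Worse, the tallest landrace may never lose and the shortest never win, or whole height groups may never overlap. The data then put no upper limit on those gaps. An unpenalized fit gives extreme means with enormous quasi-variances, while a penalized fit pulls them inward. Weighting by inverse quasi-variance then gives the least influence to the very landraces that carry most of the genetic variance. REML treats those precisions as unrelated to the true values, so its estimate would lean on the middle of the range. I think underestimation is a serious risk, although such unstable fits make its size, and even its direction, uncertain. Balanced randomization cannot supply the missing distances.

I would therefore not buy accessions on an estimate near two, which could come from landraces just as variable as the breeding pool. Budget instead for tape measurements on these same plots, and compare that genetic SD and its confidence interval directly with 54 cm.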